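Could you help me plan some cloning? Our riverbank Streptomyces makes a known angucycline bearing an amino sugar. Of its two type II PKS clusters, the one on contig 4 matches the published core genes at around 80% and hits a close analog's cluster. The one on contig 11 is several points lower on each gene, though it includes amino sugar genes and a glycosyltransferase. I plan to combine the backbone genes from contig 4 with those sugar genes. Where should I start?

Start by testing whether contig 11 makes everything. Moderate core identity says more about descent than product, so the producer can lose every comparison and miss the analog hit.

Confirm that its sugar pathway, ketosynthase, chain length factor and acyl carrier protein are complete. If so, clone that entire cluster and express it with and without a pathway activator. Silence alone would not implicate contig 4. Add that cluster only if a function is missing or experiments require it.

Other labs' experience varies, so check my prediction by disrupting contig 11's ketosynthase and complementing the mutant.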